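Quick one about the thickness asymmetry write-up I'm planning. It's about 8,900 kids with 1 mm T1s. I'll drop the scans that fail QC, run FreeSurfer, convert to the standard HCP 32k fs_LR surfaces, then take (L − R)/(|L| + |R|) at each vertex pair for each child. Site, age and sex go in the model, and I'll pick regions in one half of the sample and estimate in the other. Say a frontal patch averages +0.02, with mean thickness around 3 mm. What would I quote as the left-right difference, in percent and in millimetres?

I'll start with the denominator. Thickness is positive, so |L| + |R| is twice the mean, about 6 mm here. An index of +0.02 therefore gives L − R = 0.12 mm, or roughly 3.06 mm on the left and 2.94 mm on the right. Relative to the mean of the two sides, that is 4%.

Could the paired vertices be sampling different places, so that a gyral crown is compared with a thinner sulcal wall? That would worry me with ordinary fsaverage indices, but fs_LR was built to put the hemispheres in correspondence. Individual folding mismatches remain, though they mostly average out over thousands of children. To create 0.12 mm from a gradient of, roughly, 0.05 mm per millimetre of cortex, I'd need a consistent offset of 2 to 3 mm, with the gradient running the same way across the patch. That seems unlikely for an extended frontal region.

I also wonder whether 0.12 mm is too small for 1 mm voxels. However, FreeSurfer places surfaces with subvoxel precision, and this is an average over many vertices and children, so voxel size sets no such floor.

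I would quote the left as about 4% thicker than the right, relative to mean bilateral thickness, or about 0.12 mm. Take the estimate from the held-out half, and state the formula, since indices that divide by the mean would give 0.04 for the same difference.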